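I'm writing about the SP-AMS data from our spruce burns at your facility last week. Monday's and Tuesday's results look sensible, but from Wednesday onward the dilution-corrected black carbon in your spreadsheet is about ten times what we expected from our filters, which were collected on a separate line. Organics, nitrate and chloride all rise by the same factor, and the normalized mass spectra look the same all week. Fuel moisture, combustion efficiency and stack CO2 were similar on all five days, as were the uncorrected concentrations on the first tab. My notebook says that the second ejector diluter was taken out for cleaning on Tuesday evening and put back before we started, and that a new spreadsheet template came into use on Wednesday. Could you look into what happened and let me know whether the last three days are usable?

The last three days are very likely usable. The new template is probably applying an extra dilution factor, since one ejector stage dilutes about tenfold and only the corrected values jump. A wrongly reassembled diluter would have changed the uncorrected concentrations too.

I haven't yet confirmed this in the formulas, but the quickest test is to paste Tuesday's uncorrected data into Wednesday's template. If the result rises tenfold, look for a stage counted twice or a mistyped factor, correct it and recalculate.

If the templates agree, check the dilution inputs from Wednesday onward, particularly any diluted CO2 readings and their background subtraction. Should those be unreliable, use Monday's and Tuesday's dilution ratio, provided the ejector pressures were unchanged, and report the added uncertainty. Your filters then provide an independent check.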